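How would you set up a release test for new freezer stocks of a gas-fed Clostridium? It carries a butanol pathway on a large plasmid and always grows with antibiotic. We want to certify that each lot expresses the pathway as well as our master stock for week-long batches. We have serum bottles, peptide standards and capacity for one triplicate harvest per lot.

Best answer: You're vouching for sustained performance with a single inspection. Anything that starts normally and deteriorates will pass if you inspect too soon, so a routine exponential sample might approve a lot that runs short of enzyme midweek.

Clostridial strains with matching early enzyme levels can differ by stationary phase, and selection doesn't necessarily stop plasmid expression from slipping. The reason is unknown, and the limited evidence concerns plasmid versus integrated pathways, so differences between lots are just a possibility to check.

I'd put the harvest in early stationary phase. Map the growth curve in your own bottles, grow the master stock alongside each lot, and collect each as density flattens, before it declines. Replenish the gas so that starvation doesn't set the timing. Run the bottles to the end too, and if enzyme levels and final titers disagree, release on titer.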